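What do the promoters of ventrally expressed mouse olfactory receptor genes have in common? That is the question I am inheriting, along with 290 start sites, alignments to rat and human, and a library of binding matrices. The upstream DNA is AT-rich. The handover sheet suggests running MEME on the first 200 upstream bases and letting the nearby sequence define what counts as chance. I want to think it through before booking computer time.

The choice of background matters most here. Against nearby sequence, MEME fails to find the homeodomain motif in mouse olfactory receptor promoters, even though its sites are conserved and up to roughly twice as frequent as expected. Against promoters from the whole genome, it finds homeodomain-like motifs.

After removing near-duplicates, I therefore need two runs with identical settings. One gets a second-order Markov background from a few kilobases around my start sites, and the other gets a background from 1-kb promoters genome-wide. I'll follow with searches in which the dominant motif and TATA boxes are masked, though masking won't by itself recover the homeodomain motif in MEME's local run.

If the outputs agree and include the known motifs, I'll stay with the local background. If a known motif is absent everywhere, I'll scan with its matrix. If the genome-wide run adds something AT-rich, it could just reflect composition, so I'll repeat that run on a few dinucleotide-preserving shuffles. I'll accept the addition only if it beats them and rat and human conserve its sites better than other promoter bases.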